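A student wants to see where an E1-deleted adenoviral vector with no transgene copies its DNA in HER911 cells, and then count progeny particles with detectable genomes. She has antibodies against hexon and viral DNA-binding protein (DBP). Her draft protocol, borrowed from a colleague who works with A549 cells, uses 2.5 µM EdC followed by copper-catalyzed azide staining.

**1. What will her draft probably show?**

She will see DBP compartments with hardly any click signal, and presumably dark particles. EdC's success in A549 does not carry over to HER911 or HEK293, although replication proceeds. Opening capsids cannot expose a label that is missing.

**2. What should she do instead?**

She should replace both reagents, using 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine. Intercalation lets this probe succeed where common tetrazines fail. VdU is given at 50 µM during hours 16–20 for compartments, or from hour 4 to harvest for particles. She then fixes and quenches her samples, permeabilizes the cells, and immunostains in far red. Last comes a 4-hour incubation at 37°C with fresh 50 µM probe in PBS.

**3. How will she know it worked?**

A preliminary HER911 coverslip should show signal at DBP sites above that of infected cells receiving probe alone. She should also compare infectious yields with and without VdU. For particles, she reports the percentage of hexon spots exceeding a threshold set on probed, unlabeled vector.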